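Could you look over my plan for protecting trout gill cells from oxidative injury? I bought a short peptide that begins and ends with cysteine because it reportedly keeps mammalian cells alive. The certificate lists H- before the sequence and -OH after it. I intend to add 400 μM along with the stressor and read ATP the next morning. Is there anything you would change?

That H- and -OH mean both ends are free. Such peptides can protect when capped yet severely damage cells when uncapped, so expect harm at 400 μM until shown otherwise. Check the termini in the original methods, and order yours N-acetylated and C-amidated.

The evidence is sparse and comes from mammalian cells, so test each form alone on your gill cells at 10 to 600 μM, keeping your planned medium, density and duration. Attempt protection only where blank-subtracted ATP stays at roughly 90% of untreated or higher.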